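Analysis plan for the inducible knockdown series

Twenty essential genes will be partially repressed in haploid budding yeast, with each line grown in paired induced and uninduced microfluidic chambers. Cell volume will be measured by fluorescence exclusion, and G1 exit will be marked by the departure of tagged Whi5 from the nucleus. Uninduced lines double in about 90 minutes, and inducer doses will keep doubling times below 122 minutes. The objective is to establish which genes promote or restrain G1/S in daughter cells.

The primary endpoint should be the induced minus uninduced difference in G1 minutes at matched birth volume. Slower growth alone leaves this timing nearly unchanged but reduces the volume added. However precise the instrument, a volume endpoint would make slow knockdowns resemble inhibitor losses and could conceal true delays.

We will include at least 100 daughters per arm, born no later than 100 minutes before acquisition ends. The overlap of the arms' central 80% birth-volume ranges will form ten equal-width strata. The endpoint is the mean of the within-stratum differences in median duration. Positive values will suggest a gene that promotes G1/S, and negative values one that restrains it.

Stratum-level rank-sum tests will be combined by Fisher's method at an initial threshold of 0.001. Independent control replicates will define the minimum effect, and confirmation will require 300 daughters. Volume gain will be secondary, with a reduction at unchanged duration classified as a growth defect.

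Because we assume that repression acts like nutritional slowing, we will verify that the parent's size-matched durations agree across carbon sources covering these growth rates.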